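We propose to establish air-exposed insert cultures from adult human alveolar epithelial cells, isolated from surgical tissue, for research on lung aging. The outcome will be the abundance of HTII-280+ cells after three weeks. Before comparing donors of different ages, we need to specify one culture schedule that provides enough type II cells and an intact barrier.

Lift timing will be tested first. In one commercial fetal source in supplemented medium, type II cells accumulate after confluence and become more numerous submerged, but adult cells may differ. From one lot, at least three inserts will be lifted at confluence and three on day 14. On day 21, HTII-280+ cells will be counted per area and per total nuclei. If both groups have almost none, we will examine cells, medium and staining. We will lift late if that gives clearly more, and at confluence if that gives as many or more, with sufficient cells and an adequate barrier.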